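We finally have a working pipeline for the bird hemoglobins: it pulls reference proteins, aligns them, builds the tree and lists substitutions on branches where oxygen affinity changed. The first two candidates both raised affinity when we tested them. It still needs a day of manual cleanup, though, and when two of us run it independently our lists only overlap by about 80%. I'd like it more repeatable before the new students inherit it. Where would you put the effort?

I'd put it into the manual cleanup, which is the likeliest source of both the lost day and the disagreement. First, take your two runs and compare the accessions, alignments, trees and lists in that order to find where they diverge. Then run one cleaned input twice. If the lists match, the later steps are fine. If not, fix the random seeds, thread counts and software versions.

Freeze the downloaded sequences as a dated, versioned set, and turn your cleanup decisions into rules for length, ambiguous residues and duplicates. Keep the exceptions in a file the script reads, with an accession and reason for each, so nobody edits an alignment by hand. Assign chains by comparison with trusted references, because database labels can confuse alpha A with alpha D and adult with embryonic beta chains. Adult bird globins are nearly constant in length, so flag almost any gap, and standardise numbering without the initiator methionine.

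The tree is the next suspect. Chains of about 140 to 150 residues carry too little signal to resolve bird relationships, so small input changes can move substitutions between branches. I'd use a fixed, published species topology and estimate only branch lengths, checking gene trees for paralogues or gene conversion. Define each branch by its descendant species, since node numbers change between runs, and keep the affinity assignments in a fixed file too.

If the reference proteins cover your clades thinly, add sequences from genomes and transcriptomes before freezing the set, especially early-branching species. Sparse sampling can merge independent gains into one older substitution, which would still raise affinity when tested. Have the script count each candidate's origins and flag any whose branch changes on subsampling, including your first two.

Some disagreement will be real uncertainty in the ancestors. Report the posterior at both ends of each substitution, and rank highest those above about 0.8 that survive an alternative topology. If the disputed 20% are mostly weakly supported, label them as tentative and stop tuning.

Finally, wrap it in one command with a pinned environment, and keep a test dataset that must recover your two validated candidates. Have a student run it from the README alone while you're still around, and treat every question they ask as something to fix.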